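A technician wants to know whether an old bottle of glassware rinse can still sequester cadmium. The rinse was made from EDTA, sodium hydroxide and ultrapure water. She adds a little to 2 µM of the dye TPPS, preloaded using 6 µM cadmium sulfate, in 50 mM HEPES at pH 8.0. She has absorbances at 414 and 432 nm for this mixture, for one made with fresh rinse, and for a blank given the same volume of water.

Absorbances add. Suppose the dye starts as the cadmium complex, which peaks at 432 nm, and a competitor releases a concentration R. A fraction f of that attaches to protein, while the remainder stays free and peaks at 414 nm. For path length l and absorptivities ε at 414 nm, Beer's law gives the change from the blank:

ΔA414 = lR[(1 − f)ε(free) + fε(protein-bound) − ε(complex)].

Protein-bound dye is red-shifted and can absorb much like the complex. As f approaches one, the bracket can therefore shrink toward zero despite real release. This is why protein samples receive 0.1% SDS, which drives f down.

The rinse contains only EDTA, alkali and water. With no protein, f is already zero, leaving:

ΔA414 = lR[ε(free) − ε(complex)].

The signal follows release directly, and SDS would have nothing to correct. The technician should subtract the blank as usual and check that fresh rinse responds. If the old rinse also gains at 414 nm and loses at 432 nm, it still sequesters cadmium.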